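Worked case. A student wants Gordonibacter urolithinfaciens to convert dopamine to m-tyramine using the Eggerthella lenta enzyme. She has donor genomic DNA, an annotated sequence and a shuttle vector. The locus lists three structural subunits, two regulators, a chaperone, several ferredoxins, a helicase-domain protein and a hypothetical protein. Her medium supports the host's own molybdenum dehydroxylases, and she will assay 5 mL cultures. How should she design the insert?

Molybdenum supply need not detain her, since the host's enzymes already work in this medium. The harder matter is that she must draw a boundary around a function with only a list of predicted roles to guide her. Such lists favour what is already familiar. A component can be indispensable while resembling nothing known, or while resembling something used for a quite different task.

Here a sensible reader would keep the subunits and regulators, perhaps add the chaperone and ferredoxins, and discard the last two entries. Either version would be inactive, and she might abandon a suitable host.

Annotation predicts necessity poorly at this locus. The helicase-domain gene dadhD and the hypothetical gene dadhE are required, as are the chaperone dadhF and the membrane ferredoxins dadhG and dadhH. They probably act in enzyme production, maturation or electron delivery, but their mechanisms are unproven. The predicted anchor dadhC, which looks essential, is dispensable.

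She should therefore include every neighbouring gene induced by dopamine. In practice this means dadhA–I with dadR and dadS, under native regulation. The accessory genes should come from this same locus, because the catechin cluster's set does not substitute. She should establish product formation by LC–MS/MS against an empty-vector control before shortening anything. If she then needs a smaller plasmid, she can remove dadhC, dadhI or dadS singly, but must assay each combination of deletions afresh.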